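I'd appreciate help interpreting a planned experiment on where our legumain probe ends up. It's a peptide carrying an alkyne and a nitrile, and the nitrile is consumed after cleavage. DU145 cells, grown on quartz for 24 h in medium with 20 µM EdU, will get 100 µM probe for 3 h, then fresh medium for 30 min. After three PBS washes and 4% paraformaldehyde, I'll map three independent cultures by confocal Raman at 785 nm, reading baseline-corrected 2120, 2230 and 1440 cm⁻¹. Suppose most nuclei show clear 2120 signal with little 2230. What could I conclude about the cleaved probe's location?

The intended reading is that 2120 cm⁻¹ marks the probe's alkyne, 2230 cm⁻¹ marks its intact nitrile, and alkyne without nitrile therefore marks cleaved probe. That requires the probe to be the only source of alkyne.

Native cell constituents pose little threat. Both bands lie in the Raman-silent region, where proteins, lipids and ordinary nucleic acids give no appreciable peaks, and paraformaldehyde adds none.

The EdU is a different matter. It carries a terminal alkyne that scatters at about 2120 cm⁻¹ and has no nitrile. Over 24 hours, most cycling DU145 cells will pass through S phase and incorporate it into DNA, where it survives the chase, washes and fixation. This exposure is sufficient for Raman detection, so most nuclei should show 2120 with little 2230 even without any probe. Normalising to the 1440 cm⁻¹ CH₂ band cannot separate the two alkynes, and any small difference in peak position would be hard to resolve reliably.

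The nuclear signal would therefore most likely be EdU-labelled DNA, and would neither establish nor exclude cleaved probe in the nucleus. Cytoplasmic 2120 signal would be more suggestive, particularly in puncta consistent with legumain's lysosomal location. Repeat the experiment without EdU, using DNA's own band near 785 cm⁻¹ or a subsequent stain to locate nuclei. Include EdU-only and untreated cells, plus a legumain inhibitor or non-cleavable probe to confirm that a raised 2120/2230 ratio reflects cleavage.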